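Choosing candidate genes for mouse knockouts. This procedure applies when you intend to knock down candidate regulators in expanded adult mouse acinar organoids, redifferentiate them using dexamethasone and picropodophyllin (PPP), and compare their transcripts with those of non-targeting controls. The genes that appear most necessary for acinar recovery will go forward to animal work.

1. Use matched, early-passage cultures started from clusters. They recover better, and a knockdown defect is hard to see unless controls respond well.
2. Treat for days 0–4 with 10 µM dexamethasone and 0.2 µM PPP in complete EGF-free acinar base. This sets redifferentiation going.
3. **Change every well to base without either drug on day 4.** This step matters most. Continued dosing deprives controls of their strong late Amylase and Cpa1 induction, so a gene needed for that induction could look dispensable. The suppression is established, but its explanation is open. Newly acinar cells might respond differently to the same signals, or lengthy exposure might stress or kill cells. Withdrawal is effective whichever is true, so the step stays the same.
4. Retain all base supplements. Losing nicotinamide would itself reduce recovery.
5. Extract RNA on day 8. Do not rank by Krt19 or Mki67, which decline even under continued dosing. Confirm that control Amylase and Cpa1 have risen from day 0, then advance the genes whose knockdown reproducibly blunts that rise.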